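A bulk measurement exaggerates one component whenever something else feeds the same number. In gel assays of protein binding to DNA, extra free DNA is taken to mean that an added compound has loosened the protein's grip. Yet the compound may simply have stopped protein and DNA from clumping.

Similarly, freshly harvested cysts of the parasite Eimeria can yield plenty of DNA, little of it their own. Host and bacterial DNA probably survives cleaning. In each case, repeating the measurement only repeats the misattribution.

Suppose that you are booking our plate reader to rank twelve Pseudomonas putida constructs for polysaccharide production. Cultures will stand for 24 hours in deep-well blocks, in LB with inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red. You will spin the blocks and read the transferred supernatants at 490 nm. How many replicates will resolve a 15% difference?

Before counting wells, consider that your ranking assigns all lost colour to polysaccharide. Gentamicin can precipitate Congo red in LB, and we would expect that in blocks as well as tubes. Like the foreign DNA, precipitate swells the total, and like the clumping, it disguises solubility as binding. Apparent production will run high. Because cells may influence precipitation, even a matched blank could leave differences hidden or distorted, however many replicates you run.

Fortunately, this contributor can simply be left out. Use gentamicin for the overnights only, resuspend the pelleted cells in antibiotic-free LB, and omit it from all dye wells, including controls. Confirm that cell-free assay medium gives no red pellet after incubation and spinning. Then run a pilot with independent overnights, all diluted to OD600 0.05, and choose your replicate number from the scatter in those gentamicin-free cultures.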